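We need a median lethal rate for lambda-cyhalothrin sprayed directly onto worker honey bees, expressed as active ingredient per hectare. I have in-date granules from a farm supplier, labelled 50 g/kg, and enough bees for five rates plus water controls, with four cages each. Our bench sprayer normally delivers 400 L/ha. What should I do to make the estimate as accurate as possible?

Most people would weigh by the label and recalibrate the sprayer. Neither step reveals an off-strength pack, and granules a third too strong would make your lethal rate read a quarter too low. Such gaps occur, though their frequency is poorly known. Assay three representative portions by validated chromatography against a certified standard, and prepare doses from that content. Analyse each stirred solution as loaded, and weigh sprayed discs throughout the series. Then fit mortality against measured concentration (g/L) multiplied by measured deposit (L/ha), which gives the g/ha actually delivered.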